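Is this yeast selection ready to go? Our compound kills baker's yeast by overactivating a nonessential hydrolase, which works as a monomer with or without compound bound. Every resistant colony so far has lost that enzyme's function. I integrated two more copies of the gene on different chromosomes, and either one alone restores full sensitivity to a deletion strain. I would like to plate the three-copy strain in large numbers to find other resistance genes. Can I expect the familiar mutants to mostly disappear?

Yes, go ahead. Added copies can fail when a drug activates an oligomer, because defective subunits from one copy trap good subunits in inactive complexes, especially if that copy dominates expression during treatment. Your hydrolase works as a monomer, so there are no mixed complexes to spoil. When one copy breaks, the others still make enough working enzyme to kill the cell. Escape by this route requires losing all three, which should be very rare. Plate large numbers from independent cultures alongside the parent, confirm the survivors' resistance, and sequence them as usual.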